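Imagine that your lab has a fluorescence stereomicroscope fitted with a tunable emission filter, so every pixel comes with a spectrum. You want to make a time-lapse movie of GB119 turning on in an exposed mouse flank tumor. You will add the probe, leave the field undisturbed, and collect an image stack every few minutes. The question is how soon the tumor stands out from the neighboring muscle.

It is tempting to load a Cy5 spectrum and plot its brightness against time. But every frame contains a changing mixture of intact and activated probe, and one spectrum adds their light together. Those forms can differ in more than brightness: GB119 activated on tumor emits a spectrum shifted from that of intact probe in a tube or on skin.

Now, that knowledge amounts to one example on a Maestro, never quantified. Whether your microscope sees the same is something you must test, and here is how.

First, record untreated tissue and the stage. Excite at 575–605 nm, use a 645 nm emission filter, and scan 630–850 nm in 10 nm steps.

Next come the two references on which everything depends. Put down 2–3 µl drops of 10 µM probe. Capture skin straight away, along with probe in a tube, to define the intact form. Capture tumor at its peak, roughly half an hour later, to define the activated form. Remove autofluorescence from each.

Then fit every frame as a sum of intact probe, activated probe, tissue and stage. Plot the activated contribution alone.

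Give another tumor site probe with a 100-fold excess of the cathepsin inhibitor GB111-NH2. You are looking for a rising tumor curve, a low muscle curve and a suppressed inhibitor curve. Do not borrow that last site for your intact reference, as it may be partly activated. And do not compare rinsed sites with unrinsed ones, since washing costs a live flank tumor slightly more than half its activated signal.

Notice that the inhibitor ties the signal to the enzyme while leaving the origin of the shift open. Concentration or absorption by tissue could be behind it, and then intact probe within tissue might be scored as activated.

So finish by refitting all three sites without the intact component. If the curves are much the same, make your movie with one dye spectrum and baseline subtraction. If they differ, use both components. Retain the inhibitor control in either case.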